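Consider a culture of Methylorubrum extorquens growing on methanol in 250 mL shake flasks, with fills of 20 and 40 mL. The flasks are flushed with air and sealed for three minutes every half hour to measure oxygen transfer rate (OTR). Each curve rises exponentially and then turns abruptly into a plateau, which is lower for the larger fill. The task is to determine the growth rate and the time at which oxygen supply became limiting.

When feed gas contains only a few percent oxygen, OTR can round into its plateau over hours, probably in part because headspace depletion reduces the driving force for transfer. The plateau then arrives well after unrestricted growth has ended. These flasks receive air, however, so brief closures remove a negligible share of the oxygen, and the ordinary reading applies. Fit ln(OTR) against time from the end of the lag to just before the corner, and report the slope as the growth rate. Take each corner as the onset of oxygen limitation.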